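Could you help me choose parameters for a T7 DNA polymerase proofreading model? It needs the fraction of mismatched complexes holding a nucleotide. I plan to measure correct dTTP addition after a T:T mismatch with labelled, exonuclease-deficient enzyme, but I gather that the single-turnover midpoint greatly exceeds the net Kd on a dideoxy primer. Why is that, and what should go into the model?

The gap is over tenfold and only partly understood. Tighter binding on the dideoxy primer likely contributes about threefold. The rest could reflect unmatched conditions, misread fluorescence phases or, speculatively, a second weakly bound nucleotide speeding incorporation.

Neither midpoint can be assumed to give your occupancy. Collect stopped-flow fluorescence with the normal primer at 0.05 to 3 mM Mg-dTTP. Check that release outruns extension, then fit the traces together with product formation, adding steps only if simpler schemes fail. Report the rate midpoint as Km, and carry the fitted binding constants into your model along with the scheme they depend on.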